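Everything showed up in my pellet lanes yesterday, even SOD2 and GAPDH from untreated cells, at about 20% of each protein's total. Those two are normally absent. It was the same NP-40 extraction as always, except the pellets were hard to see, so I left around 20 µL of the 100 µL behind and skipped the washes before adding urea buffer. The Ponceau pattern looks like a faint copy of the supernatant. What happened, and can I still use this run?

That's almost certainly supernatant carryover. Leaving 20 µL of 100 µL puts 20% of every soluble protein in the pellet, matching your SOD2, GAPDH and Ponceau.

The supernatant lanes remain usable, but I wouldn't publish the pellets. For a rough estimate, subtract 20 from your target's pellet percentage and divide by 0.8, trusting only large effects. Washing can't rescue pellets already in urea, so repeat from spare lysate or fresh cells:

- Point the tube hinges outward so you know where invisible pellets sit.
- Remove the supernatant from the opposite wall with a gel-loading tip.
- Wash twice with 500 µL of NP-40 buffer, respinning each time. You can then leave 20 µL behind at every step with negligible carryover.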